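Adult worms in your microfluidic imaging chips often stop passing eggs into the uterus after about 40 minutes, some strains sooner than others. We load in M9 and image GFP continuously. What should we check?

Check light exposure first, since continuous blue excitation can stop ovulation and strains differ in sensitivity. Leave one loaded chip dark for an hour. If those worms keep ovulating, lower the intensity and illuminate only during exposures, every few seconds.

If they also stop, suspect food withdrawal, which suppresses oocyte maturation. Perfuse aerated M9 containing OP50, filtered to remove clumps, which also replenishes oxygen, and omit any anaesthetic. If larger strains stall first, suspect compression and use deeper channels or younger adults.

Look at where the eggs stop, too. Oocytes waiting in the gonad suggest starvation or light stress, whereas embryos stuck in the spermatheca make compression more likely. If embryos stick only in certain mutants, try chambers that let them bend, since body movement may help a weak spermatheca empty. Failing all that, load fresh day-one adults for each 30-minute recording, with wild type alongside.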